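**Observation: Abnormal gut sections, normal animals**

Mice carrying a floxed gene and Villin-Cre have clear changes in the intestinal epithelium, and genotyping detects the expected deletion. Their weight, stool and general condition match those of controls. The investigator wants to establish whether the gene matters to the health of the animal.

**Possible cause:** Crypts that escaped Cre may be compensating, which PCR cannot exclude. Constitutive Tg(Vil1-cre)20Syr can leave a third or so of the epithelium unrecombined in healthy-looking Lsd1 mutants. Complete removal with JAX 021504 produces diarrhea and slow growth.

**Action:** Pause breeding and identify your line. Stain several knockouts for the target along all three small intestinal segments and the colon, requiring stromal signal. Score positive crypts over crypts examined, by segment and mouse. Unless this is near zero, switch drivers and revalidate.

**Caution:** Other groups' results are mixed. Test whether complete deletion changes your outcome.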